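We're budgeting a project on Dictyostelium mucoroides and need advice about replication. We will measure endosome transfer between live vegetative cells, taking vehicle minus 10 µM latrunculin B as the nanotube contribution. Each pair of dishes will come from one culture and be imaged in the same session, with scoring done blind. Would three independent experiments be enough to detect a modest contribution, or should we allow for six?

Day-to-day variation is what most reviewers would query, and pairing dishes within a culture and session already handles much of it.

The replicate number rests on something earlier, namely that the treated sample lacks the structure under test. When this is inferred from a drug's reputation in other cells, it can be wrong, because the structure may manage without the component that the drug removes. Repetition shrinks random error and leaves that bias untouched.

In your design, loss of F-actin stands in for loss of tubes. But your dose raises tube numbers roughly 25-fold in D. discoideum, where microtubules possibly keep them intact, and 5 µM latrunculin A also allows them to form. Your species may behave differently. If it behaves alike, six experiments could give you a convincingly small or negative contribution even though tubes carry endosomes.

Spend the first sessions validating a control. Start with 50 µM cytochalasin D, because D. discoideum shows no detectable tubes in it, even with latrunculin B added. Run it beside vehicle, latrunculin B and the two drugs combined, all at one DMSO concentration. Treat for 20–60 minutes and image without fixing or washing, taking at least ten fields per arm in three experiments and reaching about 1,000 cells. You want visible tubes in vehicle or latrunculin alone, and essentially none wherever cytochalasin is present. If that holds, pilot the transfer assay as vehicle minus cytochalasin D, and use the spread of those paired differences to choose your replicate number.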